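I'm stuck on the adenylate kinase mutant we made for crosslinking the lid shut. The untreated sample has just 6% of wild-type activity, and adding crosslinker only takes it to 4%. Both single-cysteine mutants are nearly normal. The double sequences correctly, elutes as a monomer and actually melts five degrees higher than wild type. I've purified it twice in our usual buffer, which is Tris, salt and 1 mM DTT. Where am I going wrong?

My best bet is that your two cysteines have already formed a disulfide, so the lid is shut before you add crosslinker. That would explain the low activity, higher melting point and normal single mutants. DTT oxidizes during storage, and even 10 mM fresh DTT may not keep a well-placed pair reduced.

1. Incubate aliquots with 0, 10, 25, 50, 100 and 150 mM fresh DTT at pH 8 for an hour at room temperature. Assay at the same DTT concentration, since dilution may let the bond reform, alongside identically treated wild type. Recovered activity would largely settle it.
2. If it stays inactive, acid-precipitate, wash away the DTT and run Ellman's assay in 6 M guanidine, allowing for native cysteines. Two missing thiols suggest a stubborn disulfide, so try 10 mM TCEP at 37 °C, adding mild denaturant if necessary.
3. If both thiols are free and activity stays low, the substitutions together probably favor closure or disturb substrate binding. Choose another pair.

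For crosslinking, reduce first, desalt into degassed pH 7 buffer with 1 mM EDTA, and add reagent immediately. Both DTT and TCEP consume maleimides. Run a mock alongside to track reoxidation, and confirm the adduct by intact mass. Bismaleimide links resist DTT, so compare both samples at the lowest concentration that fully reactivates the mock.

You may not need the crosslinker at all. If reduction restores activity and reoxidation removes it, you have a reversible lock with its own control.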